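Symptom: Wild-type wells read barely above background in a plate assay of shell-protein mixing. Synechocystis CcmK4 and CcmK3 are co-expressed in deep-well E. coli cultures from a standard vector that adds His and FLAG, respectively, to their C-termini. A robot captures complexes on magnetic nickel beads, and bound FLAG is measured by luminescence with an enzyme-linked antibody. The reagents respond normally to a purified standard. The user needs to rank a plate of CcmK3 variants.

A well lights up when soluble bait with an intact His tag carries FLAG-tagged partner onto the beads. The reading therefore depends on the constructs just as a blot does, while giving no view of the bait's condition.

Likely cause: C-terminally tagged CcmK4 appears to be proteolysed and is recovered less well with CcmK3 present. Tags at matching ends also give weaker partner signals. Raising the detector gain cannot restore complexes that were never captured.

Remedy: Rebuild the parent with N-terminal His on CcmK4, leaving FLAG at the C-terminus of CcmK3. Add control wells co-expressing His-tagged and FLAG-tagged CcmK4. Run bead eluates on a stained gel to confirm intact, abundant bait. Transfer the variants once wild type reads clearly above background, though it will probably stay below the control. Check bait in any dark well before scoring it as a failure to mix.

Limits: The preference comes from qualitative blots, so verify the improvement on your plates. For other paralogs or species, screen all four combinations of tag positions against a bait-with-bait control before building a library.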